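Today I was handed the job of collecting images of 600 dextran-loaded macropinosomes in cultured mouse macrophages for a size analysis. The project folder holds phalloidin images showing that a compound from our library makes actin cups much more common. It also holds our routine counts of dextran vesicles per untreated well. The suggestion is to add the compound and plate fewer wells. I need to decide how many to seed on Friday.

I need closed vesicles, and those images count cups. Cups also pile up when they stall or abort. In intact Hydra, gadolinium enriches cups without detectably increasing dextran-filled vesicles. Our compound might raise both, but I have no evidence yet. I will therefore seed 600 divided by the untreated vesicle yield per well, keeping the imaged area constant. Alongside, I will pulse treated and control wells with dextran, wash and count retained vesicles in three independent preparations. Only a gain in that count will justify plating fewer wells.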